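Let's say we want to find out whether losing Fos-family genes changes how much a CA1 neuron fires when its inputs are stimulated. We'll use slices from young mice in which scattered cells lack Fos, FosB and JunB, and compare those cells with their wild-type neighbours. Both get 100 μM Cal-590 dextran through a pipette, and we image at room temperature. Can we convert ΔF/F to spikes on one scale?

Hearing "Fos" and "calcium imaging" together, you may remember a warning. When you sort CA1 cells by a Fos-GFP reporter after induction, in slices like these, the marked cells give smaller peaks for the same spikes. Put those groups on one scale and you risk undercounting the marked ones. That comparison calls for calibrating both groups or recording spikes electrically.

Now look at how today's groups are defined. We have triple-knockout cells and wild-type cells. With this dye, at this temperature, in slices of this age, those two give similar signals per spike. We don't have to know what causes the reporter effect to use that fact.

So do the ordinary thing. Calculate ΔF/F identically for every cell, apply the same spike conversion, and compare genotypes, with your uncertainty reflecting the variation between animals. There is no reason to introduce a genotype-specific correction. You would revisit the question on moving to GCaMP in a living mouse, but for these slices, use one scale.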